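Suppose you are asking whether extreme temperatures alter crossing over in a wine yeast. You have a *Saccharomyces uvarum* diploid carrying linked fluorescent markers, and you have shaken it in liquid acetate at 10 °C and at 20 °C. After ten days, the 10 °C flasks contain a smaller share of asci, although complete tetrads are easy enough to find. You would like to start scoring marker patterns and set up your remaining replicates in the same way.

The stressful temperature here is 10 °C, at the cold end of the range. That matters because the severe shortfall of liquid cultures relative to acetate plates appears near a strain's hot limit, around 30 °C for this species. Neither of your treatments approaches it. In the cold, agar offers no such advantage, and at 10 °C liquid can be the better choice. So keep shaking both sets of flasks. Screen more cells from the colder cultures to collect enough tetrads, confirm that each marker segregates 2:2, and compare crossover frequencies.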